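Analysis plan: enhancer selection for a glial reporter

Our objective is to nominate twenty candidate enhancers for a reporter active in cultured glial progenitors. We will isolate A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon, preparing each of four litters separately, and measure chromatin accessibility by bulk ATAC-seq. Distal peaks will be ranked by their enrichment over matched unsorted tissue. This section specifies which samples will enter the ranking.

Progenitor libraries will be made only after seven days of selective culture. The fresh fraction is approximately three quarters βIII-tubulin+ neurons, since A2B5 is also present on a subset of neurons in this region. Libraries made on sorting day would therefore contain mostly neuronal chromatin and could lead us to clone neuronal enhancers. Agreement among litters would not expose the error, because all would share it.

Each preparation will be grown on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF, with two passages during the week. This treatment lowers neuronal content beneath the detection limit of immunostaining. A day-seven aliquot must be negative for βIII-tubulin and positive for A2B5, nestin and Sox2, as we expect it to be. For any preparation with residual neurons, we will first try one more passage and restain.

Peaks will be annotated as accessible in culture-selected progenitors, matching the reporter's intended use. We will clone the twenty highest-ranked distal peaks shared by the qualifying cultures.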